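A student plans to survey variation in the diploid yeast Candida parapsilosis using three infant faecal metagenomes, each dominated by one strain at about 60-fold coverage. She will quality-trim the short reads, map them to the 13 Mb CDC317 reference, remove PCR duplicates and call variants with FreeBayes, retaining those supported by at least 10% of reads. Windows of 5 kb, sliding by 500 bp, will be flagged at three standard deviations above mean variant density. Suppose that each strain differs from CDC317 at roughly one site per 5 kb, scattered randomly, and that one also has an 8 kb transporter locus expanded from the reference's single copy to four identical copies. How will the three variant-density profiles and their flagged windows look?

The expanded locus is the first thing I would consider, since reads from all four copies will pile onto one reference location at roughly 240-fold depth. If the copies differed, a change on one of eight chromosomal copies would appear in about 12.5% of reads and could pass her filter. Here they are identical, so they add depth without adding variant sites. The locus should carry just the usual one or two variants, with perhaps an odd call at a junction. Sequencing errors are also unlikely to matter, because reaching 10% takes about six agreeing reads at ordinary depth and 24 at this locus.

The other consideration is how often random scatter crosses her threshold. Counts per window will be approximately Poisson, with a mean and standard deviation of one, putting the cutoff near four. About 1.9% of windows will contain four or more variants, and 0.37% will contain five or more. Across 26,000 windows, that gives roughly 500 or 100 flags, depending on which side of four the cutoff falls. Overlapping windows will merge these into roughly 130 or 30 short stretches.

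All three profiles should therefore look alike: low and noisy, mostly at zero to two variants per window, with small chance peaks flagged at generally different positions in each strain. Those flags are not evidence of biological hotspots. The transporter locus should be no more likely to stand out than any other region, and she will see its expansion only by plotting read depth, where it will form a fourfold, 8 kb plateau.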